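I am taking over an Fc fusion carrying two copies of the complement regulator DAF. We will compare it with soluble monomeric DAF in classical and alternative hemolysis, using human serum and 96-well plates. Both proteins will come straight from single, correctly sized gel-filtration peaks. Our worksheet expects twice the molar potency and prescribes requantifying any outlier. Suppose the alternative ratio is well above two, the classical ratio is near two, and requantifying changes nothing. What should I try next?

Aggregation is the natural suspect, but freshly isolated peaks of the right size make it unlikely. I am less sure of the worksheet, which gives every domain a fixed value whether or not it is tied to another. A tether can keep a free domain hovering over nearby targets while its partner is bound. Potency then depends on how those targets are arranged, which can differ between assays.

Two DAF units might benefit from the clusters of C3b that support alternative-pathway convertases. If so, I could keep rejecting good protein for being too active. A concentration error would, in any case, shift both ratios together.

The precedent is an antibody carrying two CR1(1-10) fragments. It can be about 6 to 12 times as potent as its monomer in the alternative pathway, probably because it binds C3b with both, yet shows no such classical synergy. DAF is a different regulator, so I can borrow only the suspicion. Next I will test an Fc carrying a single DAF, beside the bivalent protein and fresh monomer, at identical serum dilution. If pairing is responsible, the excess should disappear with the second unit. I will then replace the shared expectation with separate limits for each pathway, using independent runs of verified lots and the mean log ratio plus or minus three standard deviations.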